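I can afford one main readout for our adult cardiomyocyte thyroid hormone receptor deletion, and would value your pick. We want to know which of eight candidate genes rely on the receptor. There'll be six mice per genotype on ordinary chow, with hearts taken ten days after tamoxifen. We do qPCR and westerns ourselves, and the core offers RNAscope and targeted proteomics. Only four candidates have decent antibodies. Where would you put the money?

I'd put it into qPCR. The receptor is a transcription factor, so RNA is the closest readout, and you can measure all eight candidates in all twelve hearts cheaply. Westerns cover only half your list, and long-lived proteins made before deletion may linger at ten days.

The main risk is a modest effect. Unliganded receptor represses many targets that the liganded receptor activates, so deletion can change expression much less than hypothyroidism does. A flat result on ordinary chow means no detectable requirement at baseline, and the gene could still need the receptor to respond to hormone. To follow up such a gene, make both genotypes hypothyroid before tamoxifen, then compare induction by T3 after deletion, so that leftover expression is less likely to pass for independence. First check that it falls with hormone withdrawal and recovers with T3 in controls.

To get the most from these mice:

- Use tamoxifen-treated, Cre-positive controls without the floxed allele if possible. Cre plus tamoxifen can cause transient cardiac stress that may linger at ten days. If your controls lack Cre, add a few Cre-only mice or wait four weeks.
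- Take the same ventricular region at the same time of day, with sexes balanced.
- Reverse transcribe 0.5 to 1 µg of DNase-treated RNA and normalise to two or three references checked for stability, such as Rplp0, Tbp and Hprt.
- Confirm deletion with primers in the floxed exon, expecting residual signal from non-myocytes.
- Include Myh6, Myh7 and Atp2a2 as known responsive genes, plus Nppa and Nppb, because stress can mimic that pattern.
- Analyse ΔCt per mouse, correct for eight comparisons and report confidence intervals. Six per group will usually reveal twofold changes but may miss 20 to 30%.

RNAscope would be the better buy if your candidates are also abundant in fibroblasts or endothelium, which could mask a myocyte change, so check a public heart single-nucleus atlas first. Targeted proteomics wins only if your claim must be about protein abundance. Freeze spare ventricle and fix a slice from each heart to keep both options open.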